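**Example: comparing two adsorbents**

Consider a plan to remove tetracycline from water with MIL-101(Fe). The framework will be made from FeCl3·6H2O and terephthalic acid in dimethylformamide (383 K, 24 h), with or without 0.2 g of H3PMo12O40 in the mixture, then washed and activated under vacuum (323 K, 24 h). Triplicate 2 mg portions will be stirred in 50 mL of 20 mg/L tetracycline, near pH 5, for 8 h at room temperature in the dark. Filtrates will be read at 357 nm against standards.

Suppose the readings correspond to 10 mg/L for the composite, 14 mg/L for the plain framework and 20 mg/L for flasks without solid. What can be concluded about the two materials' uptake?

The flasks without solid remain at 20 mg/L, so losses to glass, filters and spontaneous breakdown are negligible, and darkness excludes photocatalysis. Uptake follows from q = (C₀ − C)V/m, where V/m is 0.050 L divided by 0.002 g, or 25 L/g.

Phosphomolybdic acid is water-soluble, so we should consider whether leakage could create the 4 mg/L gap between the materials. Washing should already have removed most loosely held clusters, and there is little left to escape. Each flask holds only 40 mg/L of solid. If roughly a fifth of that were polyoxometalate, even complete release would give about 8 mg/L, or 4 µM, against an initial 45 µM of tetracycline. Partial release from the cages would give much less.

The direction matters too. Any absorbance from escaped clusters at 357 nm would be counted as remaining tetracycline, making the composite look slightly worse, so it could not produce the observed advantage. Dilute phosphomolybdate near pH 5 also tends to hydrolyse into species that absorb little at that wavelength. If a small loss of clusters changed the solid's uptake, that would already be included in its measured performance per gram added. Leakage therefore does not alter the comparison.

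The composite removes 10 of the original 20 mg/L, or 50%, giving 10 × 25 = 250 mg/g. The plain framework removes 6 mg/L, or 30%, giving 6 × 25 = 150 mg/g.

**After eight hours under these conditions, the composite takes up about 250 mg/g and plain MIL-101(Fe) about 150 mg/g, so the composite removes roughly 1.7 times as much tetracycline per gram.**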